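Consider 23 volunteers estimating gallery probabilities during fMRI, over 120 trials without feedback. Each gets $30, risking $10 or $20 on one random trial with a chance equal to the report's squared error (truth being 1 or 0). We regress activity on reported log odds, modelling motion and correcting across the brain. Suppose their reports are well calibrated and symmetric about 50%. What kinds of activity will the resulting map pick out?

The map will pick out activity that rises or falls steadily with the reported probability of one gallery over the other. Activity that tracks only confidence or expected winnings will largely drop out.

The payment scheme might seem to mix belief with reward, since a more certain volunteer expects to lose less. For a calibrated report p, the expected chance of losing the stake is p(1 − p). That is 0.25 at a report of 50%, and 0.09 at either 10% or 90%. With $20 at risk, expected earnings are therefore $25 in the middle and $28.20 at both of those extremes. Log odds, however, are about −2.2 at 10% and +2.2 at 90%. Because reports are symmetric about 50%, the two sides cancel, leaving essentially no linear correlation between log odds and expected earnings. The same holds for confidence and uncertainty. Stake size adds only noise provided it is unrelated to which gallery is favoured, and without feedback there are no wins or losses to respond to.

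What remains is activity related to the direction and strength of the belief. This can include a representation of the combined probability, of an input such as the prior or the picture evidence, or of something that follows the report, such as attention to the favoured gallery or a consistently mapped cursor position. Finding confidence or expected value would take a separate regressor, such as absolute log odds or expected loss.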